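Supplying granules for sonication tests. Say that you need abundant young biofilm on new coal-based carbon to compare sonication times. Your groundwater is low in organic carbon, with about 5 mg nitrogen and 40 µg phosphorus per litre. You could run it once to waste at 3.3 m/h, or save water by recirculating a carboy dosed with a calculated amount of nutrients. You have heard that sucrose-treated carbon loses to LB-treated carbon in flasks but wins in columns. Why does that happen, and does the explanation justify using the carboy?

Only half of the explanation is known. Mineral shortage limits growth on sucrose in flasks, and adding salts puts it ahead of LB. Flow may supply those minerals in columns, but incoming oxygen or bacteria could also matter. A nutrient calculation therefore cannot vouch for recirculation, which is untested. Choose sucrose with once-through flow.

1. Shake washed, dried carbon in sterile 5.9 g/L sucrose, at 4 mL per gram, for 24 hours at room temperature and 150 rpm. This loads about 10 mg of organic carbon per gram.
2. Shake it in sterile purified water for 24 hours to remove loosely held sugar.
3. Feed it upwards at 3.3 m/h with about two minutes' contact, discharging to waste. Under these conditions, expect about five times the early biofilm that LB gives.
4. Collect the top layer around day eight, since the biomass peaks then and later declines.
5. Mix the granules gently so that portions are comparable, and put 1 g wet portions into 10 mL water. Test your sonication times that day, including 30 seconds as the reference.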